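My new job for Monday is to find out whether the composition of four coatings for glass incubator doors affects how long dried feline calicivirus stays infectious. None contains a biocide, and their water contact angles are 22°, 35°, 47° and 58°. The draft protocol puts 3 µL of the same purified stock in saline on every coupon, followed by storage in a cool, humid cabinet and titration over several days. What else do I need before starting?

Above all, I need the area each drop wets. On bare glass, infectious units per area determine how long this virus remains detectable, and my drops will flatten most on the 22° coating. I expect survival there to be several times shorter than at 58°. Sparser virus is likely to be one reason, but it predicts only around twofold, leaving room for quicker drying, composition or poorer recovery to supply the rest.

I'll photograph drops next to a ruler on all four, note drying times, and tabulate density as concentration × volume / area.

Then I'll pilot the two extremes, each with unadjusted drops and drops made up to a common density. Supposing footprints of 12 and 6 mm² and a target of 10⁴ units/mm², my 3 µL would have to carry 1.2 × 10⁵ and 6 × 10⁴ units. I'll elute some coupons as soon as they dry to compare recovery. With recovery equal, any surviving gap points to the coating or to drying, which changing concentration won't equalize.

Monday goes to that pilot, and the four-coating run waits for its result.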